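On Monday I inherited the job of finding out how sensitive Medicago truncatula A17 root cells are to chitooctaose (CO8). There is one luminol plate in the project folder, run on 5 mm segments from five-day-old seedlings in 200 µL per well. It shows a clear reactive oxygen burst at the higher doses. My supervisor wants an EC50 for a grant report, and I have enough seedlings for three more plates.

Fitting the old plate would assume that the cells saw what was pipetted. But root chitinases can remove about half the CO8 in 10 minutes, leaving weaker elicitors, so I would probably underestimate sensitivity. Rinsing is no guarantee, because living segments keep secreting enzymes. I need protection while the burst is happening.

I will give rested segments 30 minutes in 1 mM acetazolamide, a chitinase inhibitor, and then put 1 mM in the CO8 and detection mix too. That should slow the loss and strengthen the burst. A parallel series gets matched solvent alone. Both will span roughly 0.1 nM to 10 µM, have their own CO8-free blanks, and be read immediately for 40 minutes.

Since the drug also inhibits carbonic anhydrases, I will match pH and see whether it alters flg22 responses or tissue-free peroxide luminescence.

The report gets both EC50 values, fitted with separate maxima. The protected one should be closer to cellular sensitivity, though still apparent because some cleavage continues. The size of any shift is not established, so I must measure it.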